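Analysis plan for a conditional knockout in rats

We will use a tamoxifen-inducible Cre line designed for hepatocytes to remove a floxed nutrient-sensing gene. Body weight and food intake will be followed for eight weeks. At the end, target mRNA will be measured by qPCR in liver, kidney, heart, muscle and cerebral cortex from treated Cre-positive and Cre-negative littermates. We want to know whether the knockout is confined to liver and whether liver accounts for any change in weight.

A qPCR panel describes only the tissues sampled, and loss from a few cells can disappear in a bulk average. In mice, the brown fat driver Ucp1-CreERT2 can produce Ai9 reporter recombination in a small fraction of choroid plexus cells, which a panel of organs and brain regions can omit. Whether floxed targets are deleted there remains open. That observation comes from one mouse line, so we will check for extra sites in our rats without presuming that any exist.

1. Before describing the driver as liver-specific, we will cross it to a rat fluorescent Cre reporter, with Cre-negative and uninduced controls. This is a workable search method, though it has not been shown to outperform qPCR.
2. Age, housing and tamoxifen schedule will match the main study.
3. We will survey organs broadly under a fluorescence stereomicroscope, including small structures such as the choroid plexus, and section anything positive. Every extra site will be named in the report.
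4. At each extra site, we will run genomic PCR for our own recombined allele in several treated rats of each genotype. These samples will be dissected before liver to avoid carryover.
5. We will dilute recombined DNA into unrecombined DNA and confirm detection below the fraction of reporter-positive cells.
6. A Cre-dependent product will be reported as deletion, and we will assess whether the gene acts at that site. Otherwise, we will report no detectable deletion alongside the reporter signal. A negative result will not distinguish reporter background from Cre activity that spares our allele.

The planned qPCR will still quantify transcript loss in liver and bulk mRNA in the other named tissues. If deletion at an extra site could explain a weight change, we will use an independent driver or local deletion before assigning that change to liver alone.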